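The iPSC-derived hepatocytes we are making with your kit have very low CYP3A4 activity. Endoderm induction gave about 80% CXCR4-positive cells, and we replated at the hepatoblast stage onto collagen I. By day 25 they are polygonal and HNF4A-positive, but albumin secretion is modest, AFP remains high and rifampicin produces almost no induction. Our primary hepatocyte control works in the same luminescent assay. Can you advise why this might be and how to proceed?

Your cells are most likely still fetal-like, a common limitation of iPSC-derived hepatocytes. High AFP, modest albumin and poor induction fit this, as immature cells express little CYP3A4 or PXR, the receptor rifampicin activates. Your endoderm result and primary control make early failure or a detection problem unlikely.

We would first extend maturation to day 35 to 40. Replate densely enough to reach confluence within a day or two, since sparse cells on collagen mature poorly, and add a basement membrane overlay at about 0.25 mg/mL. Use fresh maturation supplements, and if your medium contains oncostatin M, try withdrawing it for the final week in some wells, as it can suppress CYP3A4.

Induction conditions may also contribute. Use 10 to 25 µM rifampicin for 72 hours, refreshed daily, with DMSO at 0.1% and dexamethasone around 100 nM, since higher doses can mask induction. Use Luciferin-IPA and normalize to viable cells.

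The quickest check is qPCR for CYP3A4, CYP3A7, ALB and PXR against your primary cells. High CYP3A7 with low PXR supports immaturity, whereas induced CYP3A4 transcript without activity points to assay sensitivity.

If there is little improvement, try spheroids or a second iPSC line, and send us your kit lot and results. Activity will probably remain below adult levels, so primary hepatocytes or HepaRG cells are safer for quantitative induction studies.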